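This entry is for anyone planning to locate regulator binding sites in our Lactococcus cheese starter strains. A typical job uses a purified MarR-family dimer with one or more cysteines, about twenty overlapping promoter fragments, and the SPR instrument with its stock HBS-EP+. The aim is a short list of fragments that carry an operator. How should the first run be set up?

1. Add fresh 1 mM DTT to the running and dilution buffers. HBS-EP+ lacks reductant, and oxidation can make a MarR repressor respond on every fragment, concealing its operator. This is a precaution, as the effect isn't established for our regulators.
2. Do this even for a single cysteine, since proteins with only one can be affected.
3. If every fragment responds, compare one protein batch with and without DTT, because uniform binding alone doesn't show a lack of sequence preference.
4. If DTT leaves distinct positives, map the operator from those.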